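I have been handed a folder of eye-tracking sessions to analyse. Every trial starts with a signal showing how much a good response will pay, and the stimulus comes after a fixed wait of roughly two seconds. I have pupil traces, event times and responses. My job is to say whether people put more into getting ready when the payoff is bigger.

My instinct is to average late pupil size and subtract a pre-cue baseline. But participants can time the stimulus, so they probably gear up just beforehand, leaving a sluggish pupil little time to grow. I could miss a real effect entirely. I need the speed of widening, so I'll compare least-squares slopes per person and payoff, spanning roughly −700 to +300 ms around stimulus onset. Those last samples precede most cognitive responses to the stimulus. Since that span is only provisional, I'll see whether nearby windows point the same way.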